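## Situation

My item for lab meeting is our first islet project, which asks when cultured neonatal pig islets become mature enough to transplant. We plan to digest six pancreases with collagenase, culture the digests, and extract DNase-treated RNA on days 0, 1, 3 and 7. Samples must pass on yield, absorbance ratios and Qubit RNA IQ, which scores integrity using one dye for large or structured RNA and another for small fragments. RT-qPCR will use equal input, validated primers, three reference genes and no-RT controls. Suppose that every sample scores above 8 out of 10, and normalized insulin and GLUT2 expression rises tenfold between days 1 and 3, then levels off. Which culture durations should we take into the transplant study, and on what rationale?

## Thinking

The tempting reading is that the islets mature by day 3 and further culture adds nothing. Before I spend transplant recipients on that, I should ask what else could produce this curve. Genomic DNA and poor amplification are covered by DNase, no-RT controls and validated primers. One erratic reference gene is unlikely to explain it when we have three.

The material itself changes, though. I know that pancreatic digests start out rich in acinar cells, which largely disappear during the first days of culture. Their loss raises the beta-cell share of total RNA, so insulin and GLUT2 could climb together without any cell maturing. General reference genes would not correct that.

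Acinar cells also carry abundant RNase. The day 0 and day 1 extracts could therefore be degraded, with quality recovering just when expression appears to rise. Do scores above 8 dispose of that? Yield and absorbance say little about fragment length, and the IQ assay infers integrity from dye binding. Its first dye recognizes large or structured RNA, and nicked ribosomal RNA can retain plenty of structure. Samples could plausibly score well while their messenger RNA is badly damaged. Normalization would cancel that only if targets and references suffered equally, which I cannot assume.

So the passing scores leave a real risk that the early baseline is artificially low. Electrophoresis of the existing extracts would show fragment sizes directly, at little cost. Smeared early samples would make the tenfold figure unreliable, while intact ones would still leave enrichment as an explanation. The plateau is also weak evidence of readiness, since neonatal pig islets are known to keep maturing for weeks, including after grafting.

I am fairly confident that these data cannot date maturity, though unsure how much each effect contributes. At lab meeting I will propose checking all four time points on a Bioanalyzer first, then transplanting day 3 and day 7 preparations at matched beta-cell doses. Day 7 is my working default, and day 3 must earn its place through graft function.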